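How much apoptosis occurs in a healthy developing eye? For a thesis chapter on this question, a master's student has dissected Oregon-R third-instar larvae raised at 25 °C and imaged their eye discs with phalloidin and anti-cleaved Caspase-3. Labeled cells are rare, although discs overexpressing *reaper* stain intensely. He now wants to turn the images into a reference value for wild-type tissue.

Stain sibling discs with anti-cleaved Dcp-1 at 1:200 before calling apoptosis low. Roughly, signal equals death multiplied by detectability. Overexpressing *reaper* demonstrates detectability only for induced death, so weak wild-type signal leaves either factor potentially small. Changing the marker probes detectability, and Dcp-1 may uncover a band just ahead of the furrow. At a fixed threshold and imaging settings, calculate the positive fraction of pixels in the eye field anterior to the furrow. Not every laboratory sees this band, so check your own discs. Another blank means little was detected, without proving that nothing died.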